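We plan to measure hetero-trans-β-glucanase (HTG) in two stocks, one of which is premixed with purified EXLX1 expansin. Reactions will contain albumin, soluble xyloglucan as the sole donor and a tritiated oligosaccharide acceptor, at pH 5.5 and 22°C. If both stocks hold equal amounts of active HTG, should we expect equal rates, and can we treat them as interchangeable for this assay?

You are comparing an enzyme with and without a helper at the enzyme's best pH, and agreement there can conceal an effect that appears elsewhere. On cellulose, EXLX1 gives insignificant stimulation at pH 5.5 but a clear increase at 4.5, for no known reason. Stocks that matched at the optimum could therefore differ under other conditions.

That stimulation needs cellulose, however, and your tubes contain none. It disappears when soluble xyloglucan is the donor, so your choice of pH has no such effect to hide.

Expect equal rates within experimental error, and use either stock. Go ahead at pH 5.5 with the albumin as planned, run triplicates within the linear range, subtract inactive-enzyme blanks, and read the rates as HTG activity.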